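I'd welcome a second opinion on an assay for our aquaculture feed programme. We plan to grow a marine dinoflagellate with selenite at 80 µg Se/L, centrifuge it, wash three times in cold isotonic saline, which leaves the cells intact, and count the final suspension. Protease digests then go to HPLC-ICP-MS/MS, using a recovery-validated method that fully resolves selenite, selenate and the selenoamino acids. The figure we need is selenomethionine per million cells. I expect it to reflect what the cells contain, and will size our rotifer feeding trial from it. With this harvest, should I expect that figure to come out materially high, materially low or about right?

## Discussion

What could push this figure up? Selenite can cling to cell surfaces or linger in the pellet. That would inflate total selenium. But you are measuring a resolved selenomethionine peak after three washes, so leftover selenite should not count. Could sea salt or argon interferences mimic it? Chromatography and tandem mass detection make that unlikely.

What could pull it down? Washing marine cells in fresh water can burst them, and many dinoflagellates are fragile. Here the saline is isotonic and the cells stay intact. Could chilled cells still leak small molecules? They could lose some free amino acids. But I expect most selenomethionine to sit in protein, where it replaces methionine. That pool should stay inside during a cold wash.

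Is the denominator sound? Cells are always lost during repeated spins. That would matter if you counted the starting culture. You count the final suspension, so the count and the digest describe the same cells.

Does the digest release what is there? A tough cell covering can keep proteases out, and selenomethionine can oxidise during handling. Both would give low readings. But these are the losses that recovery validation addresses, and I have no stated reason to doubt yours.

Might this alga make little selenomethionine from selenite? It might, since algae differ widely in the selenium compounds they form. But a small value would then be a true result. You aren't estimating it from total uptake. Could bacteria contribute? Free ones should mostly leave with the washes, and attached ones should be a small share of the biomass in a healthy culture.

I find no likely source of material bias in this harvest. I expect the selenomethionine per million cells to come out about right, and I am fairly confident of that. Go ahead as planned and size the rotifer trial from it.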